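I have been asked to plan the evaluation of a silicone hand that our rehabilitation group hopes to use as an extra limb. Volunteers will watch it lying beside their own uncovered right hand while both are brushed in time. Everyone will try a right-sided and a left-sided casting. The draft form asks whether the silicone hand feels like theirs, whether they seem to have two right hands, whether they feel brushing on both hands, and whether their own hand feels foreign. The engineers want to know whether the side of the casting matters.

My first thought is to give them one embodiment score, but these questions should respond differently. With the real hand in view, people can feel brushing on both hands about as strongly with a left casting, even though it feels less like theirs. Averaging a rating that falls with one that barely moves could roughly halve my chance of detecting the difference. Ownership has to be tested alone, so I will proceed in this order.

1. I will keep four separate scores and write down my predictions. For the left casting, I expect lower ownership, less sense of two right hands and similar touch. I have no firm prediction for the real hand feeling foreign.
2. I will make "the silicone hand feels like mine" primary. Someone could reject "two right hands" simply because the casting is a left one.
3. I will subtract each person's left-casting ownership rating from their right-casting rating, then calculate t = mean difference/(SD of differences/√n), with n − 1 degrees of freedom.
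4. Before saying that side affects ownership more than touch, I will subtract each person's touch difference from their ownership difference and test that against zero.
5. I will compare skin conductance responses to a threat to each casting, as an independent check on ownership.
6. I will add ratings of touch on both hands at once and touch alternating between them, compare the two, and confirm that the real hand still feels owned.

For about 80% power, I need roughly 25 volunteers for the ratings and nearer 50 for skin conductance. A pilot will refine those numbers.

The evidence that touch is preserved is thin, so I will call it unchanged only if it passes an equivalence test with bounds set beforehand. Either way, the engineers should hear that feeling touch on a casting does not establish owning it.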